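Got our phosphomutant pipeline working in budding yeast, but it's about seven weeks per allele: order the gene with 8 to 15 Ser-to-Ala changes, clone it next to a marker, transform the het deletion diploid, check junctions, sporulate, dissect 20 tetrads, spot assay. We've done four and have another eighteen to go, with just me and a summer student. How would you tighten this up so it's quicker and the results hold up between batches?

The biggest saving is to stop running alleles in series. Order all eighteen now, sequence-verified and already cloned with the marker and 300 to 500 bp homology arms, then process them in three batches of six, staggered by two weeks. Expect roughly three months once the DNA arrives. If cloned synthesis is too expensive, assemble fragments into one common backbone.

Select for the new marker and replica plate for loss of the deletion marker, so you only run junction PCRs on likely replacements. Sporulate two independent transformants and keep spares.

Dissect five or six tetrads from each, saving twenty for alleles with poor viability or odd segregation. Haploid selection from random spores is quicker still, but can hide lethality and enrich suppressors. For nonessential genes, transforming a haploid deletion skips sporulation altogether.

Nanopore sequence a whole-locus amplicon from each haploid you assay, including your four finished mutants. Even with correct junctions, substitutions can be lost, possibly by repair from the diploid's wild-type copy, making a mutant look healthier than it is. If sites keep reverting, put the allele with its own promoter on a CEN plasmid in the deletion haploid, and compare with wild type on that vector.

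For consistency, make a marked wild-type allele the same way, and put it and one of your finished mutants with a known phenotype on every plate. Freeze segregants immediately, and fix the starting OD, dilution series, plate age and imaging times. Trust phenotypes that both independent lines share, and check protein levels for those hits.

The student could own media, PCR and blinded spotting while you dissect.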